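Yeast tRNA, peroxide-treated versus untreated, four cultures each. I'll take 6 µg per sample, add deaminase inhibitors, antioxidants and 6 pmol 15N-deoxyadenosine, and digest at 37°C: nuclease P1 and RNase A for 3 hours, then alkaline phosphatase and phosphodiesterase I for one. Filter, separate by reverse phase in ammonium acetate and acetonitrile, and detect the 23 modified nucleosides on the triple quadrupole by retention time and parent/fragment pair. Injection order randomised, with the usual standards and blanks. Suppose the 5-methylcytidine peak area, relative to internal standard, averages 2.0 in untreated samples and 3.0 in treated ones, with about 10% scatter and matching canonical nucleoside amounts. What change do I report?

I'll report a 1.5-fold level of 5-methylcytidine after peroxide, a 50% increase. With four cultures each and 10% scatter, the 95% interval is roughly 1.3- to 1.8-fold. The internal standard corrects for recovery and injection differences, and matching canonical nucleosides show that equal amounts of digested RNA were compared.

Could background ions account for it? They would have to match the retention time and both masses, escape notice in the blanks, and favour treated samples despite randomised injection. That is very unlikely, and a background shared by both groups would only shrink the ratio. The result stands as about 50% more 5-methylcytidine per unit of tRNA.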